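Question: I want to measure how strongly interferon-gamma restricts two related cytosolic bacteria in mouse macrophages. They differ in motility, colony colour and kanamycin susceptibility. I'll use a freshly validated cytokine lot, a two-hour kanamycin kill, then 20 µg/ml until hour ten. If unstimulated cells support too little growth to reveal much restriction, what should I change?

Best answer: People will suggest dead cytokine, but your lot is validated. Look instead at the second antibacterial influence, present for hours in every well. An inhibitor assigned to the medium can gradually find its way into cells, suppressing the very growth that the control is supposed to display.

Kanamycin probably does so through pinocytosis. Your low dose can cut intracellular numbers even if it scarcely kills free bacteria. That leaves interferon less to restrict, and the more susceptible species may falsely look as though resting macrophages already control it.

Make the last seven hours antibiotic-free. After a kill verified for both species, rinse three times with warm medium, lyse your baseline wells, and refeed the others with or without cytokine, leaving out penicillin and streptomycin too. Plate supernatants from both arms after rinsing, partway through and at harvest. If they hold more than a small share of each well's bacteria, improve the washing, change the medium periodically or harvest sooner.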